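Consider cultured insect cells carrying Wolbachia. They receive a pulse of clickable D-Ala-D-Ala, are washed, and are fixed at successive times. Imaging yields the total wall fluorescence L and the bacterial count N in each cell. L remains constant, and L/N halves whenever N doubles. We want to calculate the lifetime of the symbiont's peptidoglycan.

Retained probe can enter walls at rate I, despite unlabeled competitor, while turnover removes kL. Thus dL/dt = I − kL. Constant L fits either I = k = 0 or rapid turnover with L = I/k. Both make L/N halve each generation.

Setting I to zero separates them. Chase with a reversible inhibitor verified to prevent labeling in this organism, sampling within minutes. Allowing for residual signal, L = A·exp(−kt) + C, so the half-life during arrest is ln(2)/k. Finally, withdraw the inhibitor without adding probe. Rising L requires I > 0, demonstrating a reservoir.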